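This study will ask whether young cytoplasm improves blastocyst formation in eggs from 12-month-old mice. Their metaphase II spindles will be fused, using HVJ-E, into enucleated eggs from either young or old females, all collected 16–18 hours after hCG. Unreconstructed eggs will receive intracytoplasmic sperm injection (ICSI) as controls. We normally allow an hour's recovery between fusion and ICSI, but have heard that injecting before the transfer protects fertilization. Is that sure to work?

No, it is not certain, because the benefit appears in some laboratories and not in others. It is still the best starting choice. When transfer and recovery come first, some eggs restart meiosis before ICSI, and roughly 20 fewer per hundred survivors fertilize normally. Injection followed by immediate transfer stays close to the control rate. A loss caused by scheduling would reduce blastocysts per reconstructed egg and could hide a benefit of young cytoplasm relative to unreconstructed controls.

A pilot spanning several collection days will allocate eggs, matched for maternal age and time since hCG, to injection first, transfer first or ICSI alone. Survival will be one endpoint. The other will be the proportion of survivors with two pronuclei and a second polar body.

A consistent advantage for injecting first will make it our protocol. If both orders equal the controls, our present schedule will stay. If both lag, we will review egg age, handling and cytochalasin washout. The main study will then use one order in every reconstructed group and report fertilization separately from blastocysts per normal zygote.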